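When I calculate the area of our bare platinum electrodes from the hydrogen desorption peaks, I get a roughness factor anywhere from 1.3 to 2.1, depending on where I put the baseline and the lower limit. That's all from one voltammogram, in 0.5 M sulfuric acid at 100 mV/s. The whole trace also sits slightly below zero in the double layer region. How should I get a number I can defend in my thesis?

Choose the baseline and limits by a stated physical rule, apply it to every electrode, and report the uncertainty that remains. I would use a horizontal baseline extended from the anodic double layer current, at about 0.40 to 0.45 V versus RHE. Integrate the anodic sweep above that line from the cathodic current minimum just before hydrogen evolution, usually near 0.05 V, to about 0.40 V. Going lower adds oxidation of freshly evolved hydrogen and inflates the area.

First, though, deal with the negative offset. The two sweeps should straddle zero in the double layer region, and dissolved oxygen is the likeliest reason yours don't. Purge with argon or nitrogen for 20 to 30 minutes, then keep gas flowing over the solution. If the offset persists, check the potentiostat zero with a dummy cell. A constant offset cancels with the baseline above, but oxygen reduction current can vary through the sweep, so rerecording is safer than correcting.

Cycle between about 0.05 and 1.4 V versus RHE until the hydrogen peaks are sharp and stable, typically 20 to 50 cycles, using as few as necessary on thin films. Select a true linear sweep or current averaging if available, because staircase sampling can miss fast adsorption charge.

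Divide the integral of current over potential by 0.1 V/s to get charge, then by 210 µC/cm² for real area, and by geometric area for roughness. Adsorption and desorption charges, each with its own baseline, should agree within about 10%. Some authors also apply a coverage correction of 0.77, which raises the result by 30%, so say explicitly whether you did.

In the thesis, show one voltammogram with the integrated area shaded, give the mean and standard deviation for at least three electrodes, and report the effect of moving the lower limit by 10 mV. If you can't remeasure, apply the same rule to your existing trace and disclose the offset. If a conclusion depends on absolute area, cross-check by CO stripping or copper underpotential deposition.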